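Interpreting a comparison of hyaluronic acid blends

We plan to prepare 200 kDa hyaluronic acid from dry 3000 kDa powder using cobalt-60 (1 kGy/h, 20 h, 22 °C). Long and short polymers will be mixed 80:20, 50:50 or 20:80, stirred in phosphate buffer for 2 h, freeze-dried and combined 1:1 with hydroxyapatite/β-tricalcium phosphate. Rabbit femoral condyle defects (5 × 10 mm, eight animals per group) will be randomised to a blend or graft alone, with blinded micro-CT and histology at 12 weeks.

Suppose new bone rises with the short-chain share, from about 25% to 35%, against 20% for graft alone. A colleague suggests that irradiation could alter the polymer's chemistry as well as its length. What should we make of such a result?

I start with what radiation sizing relies on: a polysaccharide whose radicals mainly break the backbone instead of crosslinking it. Dry, unmodified hyaluronic acid behaves that way, and 20 kGy is an ordinary sterilisation-scale dose.

Some chemistry must still change, including new carbonyl or unsaturated chain ends, so I want to know how much. A 3000 kDa chain has about 7,500 disaccharides, and reaching 200 kDa takes roughly 14 cuts, or one per 500 units. Even allowing several side reactions per cut, I get around 99% of units untouched. Trapped radicals should be quenched during two hours in buffer. Those sparse modifications would need to be remarkably potent to drive bone formation over 12 weeks. Meanwhile, the fifteenfold shortening greatly changes viscosity, clearance and how readily cells can enter between the granules.

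I would therefore read the result as showing that blends richer in short chains support more bone in this graft, with molecular weight the likeliest cause, though it wouldn't separate physical effects from cell signalling. Your colleague's mechanism exists but is probably too small to change that reading. I'd confirm the 200 kDa size by size-exclusion chromatography and compare UV and NMR spectra before and after irradiation, expecting an essentially intact repeat structure.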